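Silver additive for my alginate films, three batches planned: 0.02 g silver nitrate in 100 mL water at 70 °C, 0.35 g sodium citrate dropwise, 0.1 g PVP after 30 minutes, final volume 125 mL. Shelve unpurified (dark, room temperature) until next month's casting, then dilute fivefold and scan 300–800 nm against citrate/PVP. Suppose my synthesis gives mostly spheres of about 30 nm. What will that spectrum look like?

Silver nanoparticles absorb strongly where light drives their conduction electrons into resonance. Small spheres have one such plasmon band, near 400 nm, which moves to longer wavelengths as they grow. Rods, plates and touching particles give additional bands further to the red.

Could a month on the shelf clump the spheres enough to change the scan? That would need poor surface protection or enough salt to overcome it. I have about 13 mg of silver and 100 mg of PVP, roughly an eightfold excess by mass and ample to coat 30 nm particles. Citrate at around 10 mM adds some ionic strength, but it also keeps the surfaces negatively charged, and the polymer barrier tolerates that much salt. Leaving the stock unpurified keeps both stabilizers present, while darkness limits light-driven reshaping. The particles should stay dispersed for the month.

I therefore expect a clear yellow dilution with one strong, fairly symmetric peak at roughly 405–420 nm. Its width at half height should be roughly 60–100 nm, depending on the spread of sizes. Absorbance will dip near 320 nm, climb to the peak, then fall steeply through 500 nm and lie near baseline from 600 to 800 nm, with no second band. Citrate and PVP contribute little in this range, and the blank removes it.

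The height depends on how much silver was reduced. The stock contains about 0.94 mM total silver, so the fivefold dilution contains about 0.19 mM, or 20 µg/mL. Complete conversion would give a peak absorbance of roughly 2.5–3 in a 1 cm cell, and partial conversion proportionally less. If it reads above about 1.5, I'll dilute sample and blank further to record the top accurately. All three batches should show the same single band near 410 nm.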